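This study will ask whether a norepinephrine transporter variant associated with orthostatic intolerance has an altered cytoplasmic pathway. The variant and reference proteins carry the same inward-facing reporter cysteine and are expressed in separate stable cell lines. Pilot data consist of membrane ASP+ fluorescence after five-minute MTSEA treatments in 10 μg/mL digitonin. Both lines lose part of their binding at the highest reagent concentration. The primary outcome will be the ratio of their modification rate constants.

Most analysts would first fit the pilot curves with a free lower plateau and compare the midpoints. Those fits could reflect how easily MTSEA enters each line, because even millimolar reagent can leave cytoplasmic cysteines unmodified when permeabilization is inadequate.

We will therefore calibrate each line before estimating rates. MTSEA curves spanning 1 μM to 5 mM will be collected at digitonin concentrations from zero to above 25 μg/mL, continuing until further detergent adds no inhibition. Intracellular and nonspecific fluorescence will be excluded. Each curve will be scaled to its own digitonin-only control.

The working dose will be the lowest that gives maximal inhibition while preserving specific membrane binding in that control. If no dose meets both conditions, we will report no rate for that line. A nonzero floor will be accepted only if it withstands increases in both detergent and reagent.

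Constructs lacking the reporter cysteine will establish whether background reaction is negligible. We will then compute k = ln(2)/(t × IC50), with t equal to 300 seconds and IC50 in molar units, and take the ratio of variant to reference.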